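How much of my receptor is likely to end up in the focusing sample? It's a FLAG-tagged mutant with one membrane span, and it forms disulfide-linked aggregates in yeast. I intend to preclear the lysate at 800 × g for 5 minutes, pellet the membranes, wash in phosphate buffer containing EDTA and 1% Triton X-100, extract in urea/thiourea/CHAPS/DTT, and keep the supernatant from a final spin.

Losing aggregates with the cell debris is the obvious fear, but your preclear is gentle enough to avoid that. The trouble comes when you dismantle the bilayer while the protein in it is still cross-linked. Such assemblies tend to get bigger and less extractable, probably because their membrane anchors, once unshielded, stick to each other. Your wash gives the receptor that opportunity, so I would expect only a minority in the supernatant. You could easily mistake that for poor expression.

Triton can convert these aggregates into a form that urea/thiourea/CHAPS/DTT no longer dissolves, so take it out of the phosphate wash. Drain the rinsed membranes and mix them for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, using 0.5 mL per gram of cells. After 45 minutes at 16,000 × g, most of the receptor should remain in solution. Confirm this by boiling the pellet in 4% SDS with DTT and blotting the same proportion of each fraction.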